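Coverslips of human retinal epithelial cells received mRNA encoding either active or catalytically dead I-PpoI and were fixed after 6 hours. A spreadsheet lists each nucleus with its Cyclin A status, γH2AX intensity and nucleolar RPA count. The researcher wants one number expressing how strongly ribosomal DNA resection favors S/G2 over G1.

Measure the difference at 1–2 hours, which requires new coverslips. The reason follows from how positive cells accumulate.

1. For each group, define F(t) as RPA-positive damaged cells divided by all damaged cells at time t. Count internal and peripheral nucleolar foci, with the dead enzyme setting the threshold.
2. The desired contrast is D(t) = F(t) in S/G2 minus F(t) in G1. It can reflect resection differences only if cutting is comparable, so check γH2AX.
3. Through 2 hours, the first term rises while the second stays near background. D therefore grows.
4. From roughly 4 hours, the G1 term rises too, perhaps because repaired sites keep being recut. That cause is unproven, and inherently slow G1 resection would look the same.
5. The first term cannot exceed one, so as it levels off, D shrinks. A small D at 6 hours is thus compatible with strong initial dependence.

It follows that you should sample 0, 1, 2, 4 and 6 hours to confirm the window, quote the early D, and describe the later G1 rise separately.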